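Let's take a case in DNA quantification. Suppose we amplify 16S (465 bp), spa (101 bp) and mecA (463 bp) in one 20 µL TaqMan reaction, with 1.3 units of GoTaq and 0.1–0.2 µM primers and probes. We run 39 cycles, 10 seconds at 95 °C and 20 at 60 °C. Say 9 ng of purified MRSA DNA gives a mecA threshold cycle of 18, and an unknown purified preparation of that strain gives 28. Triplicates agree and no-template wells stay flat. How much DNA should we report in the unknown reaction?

Ten cycles corresponds to a 1,024-fold difference if the product doubles each cycle, which gives 9 ng divided by 1,024, or 8.8 pg. If that proved wrong despite agreeing triplicates and flat blanks, I would look at the conversion from cycles to fold change, because neither control measures efficiency.

Competition among the three assays is one way that conversion could fail. The 16S target has five or six copies per genome, so it runs a few cycles ahead, and the short spa product amplifies easily. However, competition for polymerase and nucleotides becomes important only as products accumulate. Your calibrator and unknown are the same strain, with the same target ratios, so mecA reaches threshold amid about the same amount of competing product in both. Any delay should largely cancel. A twofold error would need about one extra cycle of delay in just one sample, which is unlikely with purified DNA, thousands of starting copies and no sign of background 16S amplification.

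The other possibility is that 20 seconds at 60 °C copies the 463 bp product incompletely. At 90% efficiency the answer would be about 15 pg, and at 80% about 25 pg. That timing is fairly tight but within Taq's capability, and a threshold cycle of 18 from roughly three million genomes is consistent with a well-functioning assay. A modest underestimate is plausible, but an order-of-magnitude error would require efficiency near 60%, which fits that early signal poorly.

I would report about 9 pg of MRSA DNA in the unknown reaction, roughly 3,000 genome equivalents, stating that this is a single-calibrator estimate assuming near-100% efficiency. If you need accuracy better than about twofold, run a tenfold dilution series from 9 ng to 0.9 pg in the same triplex and use its slope.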